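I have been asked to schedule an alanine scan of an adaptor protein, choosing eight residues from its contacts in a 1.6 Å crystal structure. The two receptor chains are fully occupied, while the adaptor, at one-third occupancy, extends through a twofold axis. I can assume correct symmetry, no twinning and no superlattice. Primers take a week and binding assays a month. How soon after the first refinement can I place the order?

The whole schedule hangs on reading detail from a place that two copies of a molecule occupy by turns. An average of such alternatives lays one over the other, and details are readily attributed to the wrong one. Here the adaptor's density is mingled with its mate's, even at a low contour. I might build a side chain into the mate's density, infer a salt bridge, and spend a month testing a contact that never existed.

So the order must wait for a rebuild in a temporary threefold supercell. I will triple the axis that lets adaptor, mate and empty site follow one another without clashes, and check the space-group operators against it. The receptors go in three times and the adaptor once, with everything fully occupied. Assuming the axis is a, the data become (3h, k, l). I must extend the free-R flags over the unmeasured reflections too, retaining the present ones, so that REFMAC5 fills the gaps and draws the adaptors apart.

Every cycle, I will regenerate the receptor duplicates from the corrected copies, apply NCS restraints and check rotamers. A handsome fit proves little when two-thirds of the terms are calculated. Then I will collapse to the real cell for deposition, with the adaptor and its solvent at 0.33, and refine once against the original data. I will order primers once the eight contacts survive inspection of that difference map.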